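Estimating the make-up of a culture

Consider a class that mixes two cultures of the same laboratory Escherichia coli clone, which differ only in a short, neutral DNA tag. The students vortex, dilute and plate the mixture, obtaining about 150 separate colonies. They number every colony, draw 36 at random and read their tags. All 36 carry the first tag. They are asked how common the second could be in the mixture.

Colony typing can misstate composition when types differ in their chance of yielding a pickable colony. Natural Campylobacter mixtures from chicken caeca are an example, and need deep sequencing of the sample and the total plate growth.

These cells share one genetic background, and a neutral tag changes neither growth nor colony form. The picks are therefore a fair sample, and the standard limit applies. With 95% confidence, the second tag accounts for at most 1 − 0.05^(1/36), or about 8%, of the viable cells. The first tag dominates.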